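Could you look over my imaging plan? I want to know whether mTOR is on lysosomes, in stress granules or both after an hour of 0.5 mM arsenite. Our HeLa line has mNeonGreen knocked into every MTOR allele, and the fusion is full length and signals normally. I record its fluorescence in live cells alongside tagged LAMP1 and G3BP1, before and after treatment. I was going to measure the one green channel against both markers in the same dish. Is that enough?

Different mTOR antibodies reveal different pools of the protein. In fixed cells treated with arsenite, Cell Signaling 7C10 shows lysosomal mTOR, whereas Santa Cruz sc-1549-R shows it in granules, so mapping both by immunofluorescence takes parallel coverslips. Your signal, however, comes directly from a tag on every allele. No antibody has to bind, so antibody selectivity cannot hide a pool. Go ahead with one dish and one mTOR channel.

1. Image untagged cells to measure autofluorescence, and use single-color controls to check bleed-through, especially from bright G3BP1 foci.
2. Keep acquisition settings constant before and after arsenite, and collect the channels close together in time because lysosomes move.
3. Draw masks from LAMP1 and G3BP1, setting aside pixels where they overlap.
4. Subtract background, then divide mean green intensity in each mask by that in nearby cytoplasm.
5. Compare each ratio before and after treatment across independent experiments.

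A ratio reproducibly above one indicates enrichment in that compartment. Report it as mTOR localization, since the tag does not tell you whether Raptor is bound.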